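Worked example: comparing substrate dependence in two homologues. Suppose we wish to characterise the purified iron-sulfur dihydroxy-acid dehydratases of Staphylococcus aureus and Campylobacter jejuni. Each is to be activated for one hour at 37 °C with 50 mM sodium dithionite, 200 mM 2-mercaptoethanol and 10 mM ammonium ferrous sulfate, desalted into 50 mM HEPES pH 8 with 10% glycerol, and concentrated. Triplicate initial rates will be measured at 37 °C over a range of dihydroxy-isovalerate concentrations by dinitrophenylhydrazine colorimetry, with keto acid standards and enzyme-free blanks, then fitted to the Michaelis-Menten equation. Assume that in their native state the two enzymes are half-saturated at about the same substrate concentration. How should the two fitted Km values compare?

Let's ask what the activation could leave us with. The mixture looks harsh, and substrate binds directly to a cluster iron, so we might worry about creating an altered site. But the reductants and ferrous iron serve to restore clusters that have lost iron to oxidation. A repaired cluster sits in the same protein pocket, while a damaged or missing one generally gives no turnover. If we activate 80% of one enzyme and only 20% of the other, we change their Vmax values, but the active molecules still reach half-saturation at their usual concentrations. To shift Km, we would need a modified form that both binds differently and carries much of the activity. Given how precisely this site must position the substrate, that is unlikely.

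Next we consider carryover. Dithionite breakdown products can tie up keto acids, and thiol and iron could affect the colour or the enzyme. If desalting removes roughly 95–99%, and we then dilute the enzyme roughly a hundredfold into the assay, we have at most about 25 μM dithionite-derived material, 100 μM thiol and 5 μM iron. Concentrating on a membrane does not enrich these free solutes. Such amounts should matter little, and a constant fractional loss of colour would again change only Vmax.

Finally, the repaired clusters could decay again in air. Loss before the assay just lowers the amount of active enzyme. To bend the curve, we would need appreciable decay during the measurement that depends on substrate concentration, or drift across the series. Prompt, linear initial rates, with the usual magnesium in the assay, keep that small.

So we expect the two fitted Km values to be about equal, within experimental error, reflecting the similar native half-saturation we assumed. Their maximal rates per milligram may differ considerably without disturbing that comparison.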